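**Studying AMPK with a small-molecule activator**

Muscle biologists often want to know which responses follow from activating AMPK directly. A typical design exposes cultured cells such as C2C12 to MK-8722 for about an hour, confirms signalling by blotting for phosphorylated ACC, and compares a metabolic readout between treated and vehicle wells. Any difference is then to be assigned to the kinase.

That inference depends on concentration. In serum-free C2C12 cultures, an hour at 10 µM reduces respiration, whereas 1 µM does not. A generous dose therefore mixes direct activation with mitochondrial impairment.

Avoid 10 µM for the experiment, and treat 1 µM as a first guess. Titrate from 0.1 µM upward in roughly threefold steps, using your own cells, medium and timing, with equal DMSO. If AMPK phospho-Thr172 rises alongside phospho-ACC, check oxygen consumption or AMP/ATP. Work at the lowest concentration that combines strong ACC phosphorylation with no evidence of stress.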